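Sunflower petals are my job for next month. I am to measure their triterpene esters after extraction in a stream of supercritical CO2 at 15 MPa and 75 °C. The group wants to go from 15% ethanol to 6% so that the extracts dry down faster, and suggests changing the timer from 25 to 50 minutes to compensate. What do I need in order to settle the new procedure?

The suggestion assumes that ethanol only sets the speed. In marigold, cutting it lowers the plateau for faradiol esters, and doubling the time leaves the gap open. I can't assume that sunflower will be kinder. Since results vary from lab to lab, with some weak conditions nearly catching up, I need the 6% curve itself.

I'll extract matched portions at both ethanol levels and collect fractions at 5, 10, 15, 25, 35 and 50 minutes. Our light-scattering detector is nonlinear, so I'll convert each signal to mass with a proper calibration before summing and dividing by petal weight.

I should also run that pair at 45 °C. Ethanol and temperature interact, so the penalty at one temperature won't tell me the penalty at another.

The decisive stretch is 25 to 50 minutes. A flat line below the present yield rules that setting out. A rising line gives me a late yield to set against instrument time and solvent. I'll keep 15% in the procedure, stopping where its curve flattens, unless that measured gain makes 6% the better bargain.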